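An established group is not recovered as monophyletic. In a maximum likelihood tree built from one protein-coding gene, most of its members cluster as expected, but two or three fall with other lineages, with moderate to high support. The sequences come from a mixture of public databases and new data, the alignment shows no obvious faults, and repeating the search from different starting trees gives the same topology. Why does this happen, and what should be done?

Most likely the stray sequences are not what their labels say, or are not orthologues of the rest. Repeated searches only show that the tree fits this alignment, and high support cannot tell you that a gene's history matches that of the species.

Check identity first, because misidentification, contamination and sample swaps are common in both public and new data. BLAST each stray, whole and in halves to reveal chimeras, and trace its voucher or reads. Near identity to an unrelated species, particularly one processed alongside it, points to a mix-up. Replace it or resequence from an independent specimen.

Next consider paralogues and pseudogenes, including nuclear copies if the gene is mitochondrial. Look for stop codons, frameshifts and mixed base calls, then rebuild with every homologous copy from a few related genomes. If the strays cluster with a different copy, substitute the true orthologue.

If they instead have long branches or share an unusual base composition with their neighbours, suspect a model artefact. Partition by codon position, try excluding third positions or, for deep divergences, analysing amino acids with a mixture model, and add close relatives to break up long branches. A placement that shifts under these treatments should not be trusted.

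In deep protein trees with short internal branches, slow sequences can also be left together by ancestral similarity when their faster relatives are drawn elsewhere. Rank sequences by unique substitutions at otherwise invariant columns, then repeat without the most divergent and with one slow member per lineage, since close relatives hide each other's changes. If the strays and their new neighbours consistently rank slowest, the grouping may be real, but this gene cannot distinguish it from artefact.

Sequences that pass all of this may record real history. Incomplete lineage sorting and introgression are common among close relatives, as is horizontal transfer in microbes, and the group itself may be wrongly defined. Only independent loci can separate these. If most recover the group, your gene is the exception, and a species tree method such as ASTRAL is appropriate. If they agree on the unexpected placement, the classification needs revisiting.

Before paying for more sequencing, compare your best tree with one constrained to monophyly, using the AU test in IQ-TREE. If monophyly is not rejected, report the gene as inconclusive. Otherwise report a gene tree conflict, documenting any exclusions, and hold off on taxonomic changes.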